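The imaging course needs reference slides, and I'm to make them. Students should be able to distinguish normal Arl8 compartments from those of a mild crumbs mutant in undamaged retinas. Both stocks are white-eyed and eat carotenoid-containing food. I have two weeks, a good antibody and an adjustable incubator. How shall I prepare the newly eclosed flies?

I'm trying to display a state that cells reach only while working. Sheltering a specimen to keep it pristine can prevent such a state from ever developing.

Here the work comes from light, probably by way of rhodopsin breakdown. If I shaded these unpigmented eyes, I could lose both halves of the demonstration: the mutant's compartments might not enlarge, and the controls wouldn't reliably show their normal rows. Students would decide that the genotypes are alike.

I'll give the flies five days at 25°C, with 12 hours at 2,100–2,500 lux and 12 hours of real darkness, checking the brightness beside the vials. This mutant's retina withstands ten days of that. The nights matter, because constant light would put clusters in my normal slides. I'll dissect both stocks around the middle of their day, counterstain with phalloidin, and keep the batch if controls show rows and mutants show larger, brighter spots beside intact rhabdomeres.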